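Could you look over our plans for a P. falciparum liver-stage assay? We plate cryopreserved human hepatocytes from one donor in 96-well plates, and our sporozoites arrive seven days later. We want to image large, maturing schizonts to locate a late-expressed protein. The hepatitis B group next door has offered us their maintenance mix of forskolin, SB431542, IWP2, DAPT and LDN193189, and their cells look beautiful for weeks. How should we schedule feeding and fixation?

Ask your neighbors for the separate stocks, and make IWP2 alone your first candidate. Their full mix preserves differentiation, but will probably give you fewer, smaller schizonts than B27 medium alone, even though three of its ingredients help individually. The reason is unsettled, so let the parasite readouts choose your medium.

1. Use serum-free Williams' E with B27 as your base. In conventional serum medium, permissiveness falls two to five days after plating, before your delivery. B27 buys about another week, whereas simply omitting serum does little.

2. Give each candidate its own wells. IWP2 at 0.5 µM suits your goal because it increases size, DNA content and MSP1, though not reliably counts. If schizonts are scarce, try 10 µM SB431542 for counts and MSP1, or 5 µM DAPT for counts and size. Expect no clear help from forskolin or LDN193189.

3. Begin the day after plating, feed daily, and restore the additive after the three-hour inoculation. Returning to serum medium forfeits the IWP2 benefit.

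4. Run any mixture, including theirs, beside the base and its best single ingredient, with one donor and one sporozoite batch. Adopt it only if it beats both. This matters even for a pair of helpful compounds, since smaller combinations are untested.

5. Fix on days five and seven after infection, because day three is too early for size differences. Record counts, HSP70 area, DAPI and MSP1 separately, and count host nuclei to catch cell loss. Measure about 100 schizonts per well and compare medians over at least three independent experiments.

6. Include 3 µM CHIR99021 to check Wnt dependence. It should reduce day-five size while leaving counts unchanged.

The evidence against the full mix is limited, mostly to day five and one strain, so measure the penalty in your own cells. Direct effects of these compounds on the parasite also remain possible.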